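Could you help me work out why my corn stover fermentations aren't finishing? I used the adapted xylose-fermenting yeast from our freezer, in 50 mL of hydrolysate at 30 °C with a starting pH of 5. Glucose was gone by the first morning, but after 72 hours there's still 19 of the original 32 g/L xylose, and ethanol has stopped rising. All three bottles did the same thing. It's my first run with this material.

My best bet is acetic acid inhibition. At pH 5, over a third of it is in the undissociated form that enters cells, and fermentation can push the pH lower. Glucose supplies energy fast enough to cope with that, but xylose often doesn't. Check the final pH, and acetate if you can, as more than about 3 to 5 g/L would fit. The next candidates are nutrient shortage, too few viable cells, and a stock that has lost some xylose ability.

To separate them, divide the stalled broth into four: leave one alone, adjust one to pH 6, give one 5 g/L yeast extract, and add fresh cells to the last. Follow xylose for 48 hours. Alongside, test the stock in YP with 30 g/L xylose under the same conditions. If that stalls too, go back to an earlier vial or pick colonies from xylose plates.

For the next run, I'd start at pH 5.8 and keep it above 5.5, add 5 g/L yeast extract, and pitch 1 to 2 g/L dry cells. Grow the inoculum with xylose and about 25% hydrolysate, since even adapted strains benefit from conditioning. Watch for lactate, because the higher pH also suits bacteria.

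If it still stalls, dilute the hydrolysate to about two-thirds strength, which eases all the inhibitors together.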